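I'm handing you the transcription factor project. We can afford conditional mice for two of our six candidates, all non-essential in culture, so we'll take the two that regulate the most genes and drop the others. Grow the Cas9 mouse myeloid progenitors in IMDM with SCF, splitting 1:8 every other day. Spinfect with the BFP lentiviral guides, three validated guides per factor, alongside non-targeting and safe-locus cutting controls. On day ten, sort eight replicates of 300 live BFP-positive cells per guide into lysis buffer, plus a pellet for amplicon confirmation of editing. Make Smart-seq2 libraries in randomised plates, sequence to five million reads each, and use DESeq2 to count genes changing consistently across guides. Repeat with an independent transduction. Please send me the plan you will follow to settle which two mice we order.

The mouse order will rest on a gene count, so we need to see what feeds that count between the cut and the sequencer. Cutting can trigger a damage response, but the safe-locus controls cover that, and agreement across three guides makes off-target effects unlikely. Repeated splitting could dilute out knockout cells, although the factors are non-essential and the day-ten amplicons would reveal a takeover by intact alleles. Sorting 300 cells directly into lysis buffer loses some rare transcripts, but eight replicates should give adequate sensitivity.

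The harder question is what the initial response becomes while we wait. Splitting 1:8 every other day implies a doubling time of roughly sixteen hours, or about fifteen divisions by harvest. Once a factor disappears, its targets change, then their targets change, and the progenitors may drift towards differentiation. A factor with a handful of targets, one of which restrains maturation, could produce thousands of changed genes. Another with hundreds of targets could look modest after related factors compensate. Being non-essential excludes neither outcome, and both would reproduce across guides and transductions.

Day ten therefore tells us how far the culture has moved, which may say little about how many genes each factor itself regulates. An earlier harvest would help, but editing and protein loss unfold unevenly over days, so secondary effects would still mix in. We need rapid removal, followed by a measurement of new transcripts before existing RNA has turned over. That costs some months, but we are committing to two mouse lines and abandoning four candidates.

I'm fairly confident that the day-ten count alone risks ordering the wrong mice. I will run your screen to describe downstream consequences, with one addition: an acute depletion experiment using endogenous degron tags on all six factors. We will confirm that the tagged proteins function and disappear, then sequence newly labelled RNA roughly one to two hours after depletion against spike-ins and vehicle controls. We will order the two with the most reproducible immediate targets.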